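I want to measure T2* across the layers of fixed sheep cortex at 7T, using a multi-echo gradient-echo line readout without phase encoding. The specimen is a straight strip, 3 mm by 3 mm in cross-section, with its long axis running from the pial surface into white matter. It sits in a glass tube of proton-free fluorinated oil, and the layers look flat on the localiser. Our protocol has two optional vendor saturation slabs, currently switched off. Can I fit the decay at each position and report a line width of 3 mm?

The usual approach is to quote the nominal width and fit each position directly, which fails when that width is merely a gap between saturation slabs in a larger object. Tissue under the slabs' gradual edges still contributes, so the true line can be much broader. One then has to reduce the gap under imaging control, overlapping the slabs only if the centre retains enough signal.

Here, however, the tissue ends at 3 mm and the surrounding oil gives no proton signal. Nothing lies alongside the specimen to widen the line, so you can go ahead. Leave the slabs off, as they could only remove signal you want.

Align the readout with the strip's long axis, make the slice cover its full thickness, and shim. Keep the temperature steady during acquisition. At each depth, fit S(TE) = S0 × exp(−TE/T2*), excluding echoes near the noise floor. Plot T2* against distance from the pial surface, and state that the specimen's dimensions set the 3 mm width.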